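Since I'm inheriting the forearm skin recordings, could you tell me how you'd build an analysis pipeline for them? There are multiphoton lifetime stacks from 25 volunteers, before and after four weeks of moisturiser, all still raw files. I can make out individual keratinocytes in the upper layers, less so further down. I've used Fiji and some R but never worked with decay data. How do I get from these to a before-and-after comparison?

I'd reduce the stacks to one mean lifetime per epidermal layer, volunteer and visit, then run paired comparisons. First find the wavelengths, channels and any instrument response recordings. Excitation near 760 nm usually means mainly NAD(P)H in living layers, plus keratin and melanin.

Develop the pipeline on three volunteers, with visit labels hidden. Use the instrument's software, often SPCImage, or FLIMJ in Fiji. Fit two exponentials with the instrument response, binning to several thousand photons per decay, and export intensity and amplitude-weighted mean lifetime. Check that residuals look flat, then freeze the settings and batch the rest. If photons are scarce, phasor analysis is a good alternative.

In Fiji, outline layers rather than cells, so the blurrier depths remain usable. Measure depth from the skin surface, but confirm layers by appearance, because moisturiser can swell the stratum corneum. Exclude hairs and furrows, where cream collects, and keep the basal layer separate, since melanin shortens its lifetime markedly. Dim pixel fits read short in some setups but not others, so in your three pilot volunteers, compare each layer's average with one fit to its pooled photons. If the gap grows in dimmer stacks, use pooled fits throughout.

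In R, average the stacks within each visit, plot each volunteer's change, and run a paired t-test, reporting the confidence interval. Your sample size is 25. Choose one primary layer beforehand, such as the upper spinous layer. Without an untreated site, any change could also be seasonal.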